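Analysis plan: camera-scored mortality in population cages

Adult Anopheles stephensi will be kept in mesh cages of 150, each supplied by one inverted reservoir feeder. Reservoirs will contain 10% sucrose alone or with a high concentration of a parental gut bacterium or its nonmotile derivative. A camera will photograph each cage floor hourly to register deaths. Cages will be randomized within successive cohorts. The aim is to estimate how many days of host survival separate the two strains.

Each treatment will include cages with an independent bottle of sterile water, and these will supply the headline estimate. Reservoir-only cages from the same cohort will run alongside them and will be dropped first if space is short. Bottles will stand apart from the reservoirs and be refreshed daily.

Relying on the reservoir alone would combine infection with restricted access to clean water. That burden need not cancel between strains, since it may remove days with an aggressive strain and more than a week with a weak one. Sucrose-only cages offer no correction because their food also hydrates them cleanly.

We will compute, per treatment, the median lifespan with a bottle minus the median without. A survival model accounting for cage and cohort will test whether the strain difference depends on water, and the conditions will be tabulated separately. Prior evidence is scant and comes from another species, so no effect size is assumed.

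Gut counts from spare cages, taken at 24 to 48 hours and again later, will indicate whether reduced exposure or clearance could explain any benefit.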